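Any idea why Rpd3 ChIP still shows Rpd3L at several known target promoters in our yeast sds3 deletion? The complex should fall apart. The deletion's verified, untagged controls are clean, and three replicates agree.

Rpd3 ChIP reports Rpd3 in any complex, so the signal need not be Rpd3L. My first bet is Rpd3S, which shares Rpd3, Sin3 and Ume1 but doesn't need Sds3. It mainly occupies transcribed regions, which can overlap or bleed into promoters in the compact yeast genome.

Alternatively, a residual Sin3-Rpd3 core may still be recruited by factors such as Ume6. At highly expressed genes, also consider nonspecific ChIP signal, which untagged controls can miss.

To tell these apart, ChIP an Rpd3L-specific subunit such as Pho23 or Rxt2, alongside Rco1 for Rpd3S, in wild type and the deletion. If Rpd3 signal disappears in an sds3 rco1 double mutant, Rpd3S is responsible. If it persists, test Sin3 dependence and use tagged nuclear GFP as an artefact control. A co-IP will show whether Rpd3L really has come apart.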